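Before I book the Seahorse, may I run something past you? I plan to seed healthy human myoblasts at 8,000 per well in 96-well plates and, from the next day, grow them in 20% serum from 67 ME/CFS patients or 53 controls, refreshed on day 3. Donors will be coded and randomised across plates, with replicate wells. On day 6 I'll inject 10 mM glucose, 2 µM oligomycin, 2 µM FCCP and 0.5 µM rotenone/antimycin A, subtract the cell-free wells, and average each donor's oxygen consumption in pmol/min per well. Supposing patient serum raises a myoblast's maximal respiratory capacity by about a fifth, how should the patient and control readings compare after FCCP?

At first sight, patient wells should read about 20% higher after FCCP, once you subtract the non-mitochondrial rate left after rotenone/antimycin A. But pmol/min per well is respiration per cell multiplied by cell number, and you've only fixed the number at seeding. The cells then spend five days in different sera, which supply their growth and survival signals.

Could that shift things enough? Crowding may limit growth at your density, but packing, survival and detachment can still differ. About 17% fewer cells in patient wells would erase your effect entirely, while 20% more would mimic it with no change per cell. Randomisation and replicates won't remove a difference caused by the serum itself, and cell-free wells only correct background.

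So the readings could come out higher, equal or lower, and the expected 20% holds only if final cell numbers match. Add Hoechst after the run, count nuclei in every well, and compare donors on rotenone/antimycin-corrected maximal respiration per nucleus. That is where your extra fifth should appear.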